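**Study guide: Before pooling measurements**

Plant researchers might assume that a protein which enters a chloroplast will complete its journey. In isolated leaf cells left dark, however, it can remain in the fluid interior without reaching its membranes, probably because insertion depends on a light-driven proton gradient. Any transport step can stall despite a valid address.

**Problem.**

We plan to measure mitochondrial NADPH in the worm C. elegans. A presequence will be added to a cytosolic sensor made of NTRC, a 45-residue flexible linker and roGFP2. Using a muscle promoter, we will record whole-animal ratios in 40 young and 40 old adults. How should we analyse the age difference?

The analysis takes arrival for granted, and whole-animal readings cannot verify it. The parts match as follows:

- The leaf protein corresponds to the sensor.
- Its membranes correspond to the mitochondrial matrix.
- The fluid interior corresponds to the cytosol.

If delivery stalls, cytosolic ageing could be reported as mitochondrial ageing, whatever the statistics.

Here the suspect is the construct, rather than the incubation. For unexplained reasons, the 45-residue linker prevents targeting to human mitochondria and plant chloroplasts, while 30 residues permits it. Worms need their own check. Build both lengths with one presequence, before considering a stronger one, and image them against a mitochondrial marker at both ages. Choose a version that localises and responds, then compare calibrated ratios, counting each worm once.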